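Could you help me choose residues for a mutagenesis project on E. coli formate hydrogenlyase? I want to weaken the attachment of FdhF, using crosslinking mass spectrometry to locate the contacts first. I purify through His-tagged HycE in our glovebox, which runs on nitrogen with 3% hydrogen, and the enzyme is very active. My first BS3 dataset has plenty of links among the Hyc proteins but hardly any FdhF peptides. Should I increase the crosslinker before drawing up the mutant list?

Make a new preparation in air first, because extra crosslinker cannot capture a subunit that has already gone. Purification under hydrogen preserves hydrogenase activity but strips out nearly all FdhF, possibly because reducing the complex weakens its binding.

Keep growing the cells fermentatively, then do everything from lysis through crosslinking on the open bench. Use 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT, since Tris would consume BS3. After detergent extraction and nickel capture, gel-filter without imidazole and take the earlier of the two main species. Pool fractions in which the 80 kDa band travels with the Hyc subunits, and identify it by mass spectrometry. Check this on part of your cells, as retention in HEPES needs confirming. Only some complexes will carry FdhF.

Then crosslink, and choose residues from the links between FdhF and HycB or HycF. These describe the air-exposed enzyme, so be wary of links near the damaged [NiFe] site or the membrane junction. Measure your mutants' hydrogenase activity on separate anaerobic preparations.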